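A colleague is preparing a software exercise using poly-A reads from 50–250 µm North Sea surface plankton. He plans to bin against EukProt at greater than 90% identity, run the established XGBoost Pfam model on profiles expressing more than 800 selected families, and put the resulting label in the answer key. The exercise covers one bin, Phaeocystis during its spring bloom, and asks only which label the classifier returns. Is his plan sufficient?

A hasty answer key might say that Phaeocystis lives by feeding, when all the exercise supplies is a classifier label. The blooming alga expresses photosynthesis and carbon fixation transcripts even while the model calls it heterotrophic. His question is worded narrowly enough to avoid that mistake.

The other thing a reviewer might question is the single database. That matters for Noctiluca and Tripos in this material, whose calls change with the reference used for binning. A claim about their seasonal feeding would need a second binning and a comparison with pathway expression, as would a claim about a taxon nobody had checked.

His bin, however, is blooming Phaeocystis, from the region, size fraction and classifier for which EukProt and extended PhyloDB are already known to give the same call. Running the other database would add work without changing the answer to his question.

He should go ahead with EukProt alone. He can keep the selected Pfams, fill gaps with zeros, apply the training scaler and enter the output in the key as the model's label.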